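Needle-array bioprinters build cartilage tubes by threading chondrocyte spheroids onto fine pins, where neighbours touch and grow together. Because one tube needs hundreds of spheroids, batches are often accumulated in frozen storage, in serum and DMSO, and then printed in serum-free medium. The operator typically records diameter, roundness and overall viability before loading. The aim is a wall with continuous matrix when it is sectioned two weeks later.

Each junction in a printed wall forms from two spheroid surfaces, whereas a viability reading mostly reflects interiors. A spheroid can therefore pass inspection with its whole exterior dead. Thawing directly into printing medium can cause this, presumably because oncotic pressure, the osmotic contribution of proteins, falls abruptly. The dead cells appear to remain in the matrix, and the tube retains pale, glycosaminoglycan-deficient boundaries however accurately it was printed.

Prevention comes before loading and consists of withdrawing DMSO first and protein afterwards. Warm all media and thaw at 37 °C. Wash each 1 mL aliquot in 10 mL of DMSO-free medium containing 90% serum. Move the spheroids through 50% and 10% serum for five minutes apiece, then wash and suspend them in serum-free chondrogenic medium. Mature the tube at 2% oxygen.

This practice rests on sparse in vitro evidence. Verify it on the printer with matched stepwise-washed, directly diluted and fresh spheroids, using confocal live/dead imaging before assembly and Alcian blue staining of the junctions after fourteen days.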